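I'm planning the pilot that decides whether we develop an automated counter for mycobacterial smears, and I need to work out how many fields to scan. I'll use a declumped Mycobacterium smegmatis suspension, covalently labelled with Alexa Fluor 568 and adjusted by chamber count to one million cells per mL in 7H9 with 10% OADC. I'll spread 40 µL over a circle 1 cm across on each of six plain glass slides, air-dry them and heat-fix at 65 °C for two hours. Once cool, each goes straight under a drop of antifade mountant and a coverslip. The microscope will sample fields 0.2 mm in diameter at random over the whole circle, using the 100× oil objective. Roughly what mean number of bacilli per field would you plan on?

Each slide receives 0.04 mL at one million cells per mL, or 40,000 bacilli. A field 0.2 mm across covers 1/2,500 of a circle 10 mm across, giving 16 per field if the cells all remain and can be seen.

Conventional acid-fast smears can fall well short of such a figure, because staining, decolourising and rinsing remove cells, and some of those remaining stain poorly. Plain glass would make detachment a concern in that procedure. Here, however, the cells are already labelled and nothing is rinsed or poured off. Mountant could displace a few, but one drop on a heat-fixed film containing albumin gives little reason to apply a loss factor. The chamber count also measures the appropriate quantity, since it counts cells regardless of viability, and declumping makes them individually countable.

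Visibility should hold up as well. Alexa Fluor 568 is a robust dye, and its covalent attachment should withstand 65 °C. Growth could raise numbers and dilute the label, but prompt drying takes little time relative to a typical three-hour doubling. The unwashed medium will leave salts and protein that may add background, although this is unlikely to conceal brightly labelled rods once mounted.

Drying may carry cells towards the rim, which would bias a scan confined to the centre. Random sampling over the whole circle preserves the expected mean, so the remaining risk is greater variation between fields than Poisson statistics would predict. That affects how many fields are needed, and the variance on the first slide is a cheap basis for setting that number.

With good confidence, subject to ordinary chamber counting and pipetting error, the figure to plan on is about 16 bacilli per field.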